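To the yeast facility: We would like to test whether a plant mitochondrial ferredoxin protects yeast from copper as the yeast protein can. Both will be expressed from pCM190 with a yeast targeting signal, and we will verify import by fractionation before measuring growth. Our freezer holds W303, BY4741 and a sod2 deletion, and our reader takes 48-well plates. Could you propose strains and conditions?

Most people would worry that a plant protein might miss the mitochondria, but your import check covers that. Our concern is that you are measuring the benefit of a surplus, which is detectable only when the recipient is under enough strain to need it. Cell death offers a comparison: an RNA-sensing signal from internal vesicles scarcely harms HeLa cells until a second pathway drains a protective protein, whereupon it kills.

Your W303 probably has a cushion of its own, in spare mitochondrial capacity. A perfectly functional plant ferredoxin could make no difference there and be written off.

We propose BY4741, which is mildly compromised by a defect in the respiratory regulator Hap1. Yeast ferredoxin protects it from copper, whereas protection is undetectable in W303 and suppressed by restoring HAP1. Leave the sod2 strain frozen, because extra ferredoxin makes it more sensitive, probably through released iron. W303 is better suited to showing sensitivity from partly disabled alleles.

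Send both constructs and empty vector. We will use minimal medium with 2% glucose and no doxycycline, and adjust copper nitrate until the empty-vector strain doubles in about seven hours. Cultures will start at OD600 0.1, with and without copper, on three separate days. We will interpret a negative for the plant protein only if the yeast protein rescues alongside it.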